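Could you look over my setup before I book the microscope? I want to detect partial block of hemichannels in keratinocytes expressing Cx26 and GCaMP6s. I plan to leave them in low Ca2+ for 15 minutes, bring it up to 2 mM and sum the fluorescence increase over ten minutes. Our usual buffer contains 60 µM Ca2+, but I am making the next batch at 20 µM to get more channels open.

Stay at 60 µM for now. Your summed signal depends largely on a slow wave, possibly intracellular amplification, that follows the initial spike and peaks at 2–3 minutes. Starting at 20 µM can erase this wave, so partial block becomes harder to see even if more channels open. The threshold is not well established, so run fresh cultures at 20, 60 and 100 µM, each with and without 100 µM flufenamic acid. Use whichever concentration retains both phases in unblocked cells and distinguishes them most clearly from blocked cells.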